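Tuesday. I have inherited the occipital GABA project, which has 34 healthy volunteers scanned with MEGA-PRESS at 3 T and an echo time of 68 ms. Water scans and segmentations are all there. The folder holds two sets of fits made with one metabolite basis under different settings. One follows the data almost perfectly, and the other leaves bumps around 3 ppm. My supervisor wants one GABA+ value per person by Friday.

I should plot the mean GABA component from each set and keep whichever stays off 3.2 ppm without the baseline lifting under 3.0. Nothing in this basis represents macromolecules, so that beautiful fit may have stretched GABA across them and the neighbouring 3.2 ppm feature too. If so, the bumpy one probably ranks my volunteers better.

I'll also rank-correlate water-referenced values, before tissue correction, with grey matter fraction, since real GABA should rise with it. But that is indirect evidence, and noisy with 34 people, so I'll let the component shapes decide.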